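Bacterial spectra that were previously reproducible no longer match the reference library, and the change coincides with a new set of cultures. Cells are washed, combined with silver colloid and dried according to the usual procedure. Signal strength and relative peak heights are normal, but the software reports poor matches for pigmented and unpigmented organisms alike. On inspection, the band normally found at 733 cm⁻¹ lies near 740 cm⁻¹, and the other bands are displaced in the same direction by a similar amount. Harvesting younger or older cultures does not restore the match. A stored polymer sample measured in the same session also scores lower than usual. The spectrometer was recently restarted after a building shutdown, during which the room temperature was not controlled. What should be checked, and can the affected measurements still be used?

The wavenumber calibration has almost certainly shifted by about 7 cm⁻¹ after the shutdown. The cultures cannot explain a uniform displacement or the poorer polymer score.

- Let the room and laser stabilise, then measure silicon (520.7 cm⁻¹) and save the spectrum before adjusting anything.
- Recalibrate and verify across the range with polystyrene (620.9, 1001.4 and 1602.3 cm⁻¹).
- If the error persists or drifts, check that the correct calibration file loaded, then request a laser wavelength and spectrograph check.

The measurements are probably recoverable. Compare that session's polymer spectrum with an earlier one, and subtract the offset if it is constant, or fit a correction if it varies smoothly. Keep the raw files, repeat the library search and confirm by remeasuring a few samples. Rerun sessions without a standard.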